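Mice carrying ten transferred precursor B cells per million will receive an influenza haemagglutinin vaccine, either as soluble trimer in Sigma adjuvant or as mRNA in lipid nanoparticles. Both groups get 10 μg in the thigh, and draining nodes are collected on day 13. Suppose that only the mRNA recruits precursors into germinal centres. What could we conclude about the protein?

Two very different preparations are being judged under one condition. Whichever is better suited to that condition gains an advantage, and the other can look defective. For example, sonication that leaves plain polystyrene nanobeads well dispersed in culture medium can clump aminated ones, for unknown reasons.

Here the common condition is the route. If muscle suits the protein poorly, we could discard a capable immunogen. We may conclude only that this intramuscular regimen failed.

Such false negatives occur with soluble HIV Env apex trimer in Sigma adjuvant, which barely primes rare precursors intramuscularly but works intraperitoneally at the same dose. For haemagglutinin, this is only a suspicion. To check it, mix 10 μg in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes, inject intraperitoneally, and count antigen-specific donor cells in splenic germinal centres on days 8 and 13. Retain intramuscular protein as a route control.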